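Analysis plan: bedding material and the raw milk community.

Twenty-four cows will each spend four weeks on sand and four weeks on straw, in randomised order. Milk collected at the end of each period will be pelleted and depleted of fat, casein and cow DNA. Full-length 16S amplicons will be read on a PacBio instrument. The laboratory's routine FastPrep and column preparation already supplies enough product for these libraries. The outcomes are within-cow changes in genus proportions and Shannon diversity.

All pellets will be digested enzymatically before beating. Beating on its own tends to understate Staphylococcus, Streptococcus and Shannon diversity despite adequate yields. Long reads cannot restore DNA that was never released, and pairing need not cancel the bias when a cow's community changes between periods.

1. Pellets will be taken up in 450 µL PowerFood Solution MBL with 100 U mutanolysin and lysozyme, then held for 30 minutes at 37 °C and 350 rpm. We interpret the ambiguous published lysozyme dose as 25 µg/mL final.
2. We will add 10 µL proteinase K (12.5 mg/mL) and continue shaking for 30 minutes at 55 °C.
3. After 10 minutes at 70 °C, lysates will be beaten in PowerBead tubes and column-purified. DNA will be eluted with 35 µL PCR-grade water, standing for one minute and spinning for one minute at 13,000 × g.
4. Beating intensity will be fixed in advance using a whole-cell mock comprising staphylococci, streptococci, Gram-negatives and Corynebacterium. The candidates are 10 seconds at 4 m/s and six 30-second runs at 6.5 m/s with a minute on ice midway. Since harsher treatment is not necessarily more accurate, closeness to the known composition will decide. We will confirm that the DNA supports full-length amplification.
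5. Because the benefit of enzymes is inconsistent across laboratories, replicate portions of one pooled milk will first be prepared with and without them. We will compare genus proportions, generalized UniFrac distances and effective Shannon diversity, exp(−Σ p ln p), with p denoting each taxon's proportion. Digestion may be dropped only if differences remain within replicate variation.
6. First-stage PCR will use the minimum cycle number that reliably amplifies the lowest-count samples.
7. Outcomes will be modelled with bedding and period as fixed effects and cow as a random effect.

The milks' true composition is unknown, so greater evenness will not be treated as proof of accuracy.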